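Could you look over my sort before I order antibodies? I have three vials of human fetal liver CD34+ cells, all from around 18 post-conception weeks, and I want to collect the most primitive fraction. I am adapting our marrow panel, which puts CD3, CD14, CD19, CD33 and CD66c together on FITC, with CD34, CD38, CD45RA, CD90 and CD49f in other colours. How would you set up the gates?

The customary first gate keeps only FITC-negative cells, but here it could send stem cells to waste. At this age, CD66c extends across much of the liver's CD34+ population, as does CD33. With five antibodies sharing a colour, you could not tell which caused the loss.

Spend a small aliquot of each vial on a pilot.

1. Give every lineage antibody a separate channel, keeping your five progenitor markers.
2. Block Fc receptors and draw boundaries from fetal fluorescence-minus-one tubes, since the tallest peak may itself be positive. Include adult blood mononuclear cells to compare brightness.
3. Gate CD34+CD38−CD45RA−CD90+CD49f+ cells without any lineage exclusion. For each antibody and donor, divide the positive events in that gate by all events in it.

That fraction is the phenotypic stem cell loss, and it should decide your panel. Leave CD66c and CD33 off FITC unless it is negligible. Staining cannot tell you whether the positive cells engraft, but keeping them lets you test it.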